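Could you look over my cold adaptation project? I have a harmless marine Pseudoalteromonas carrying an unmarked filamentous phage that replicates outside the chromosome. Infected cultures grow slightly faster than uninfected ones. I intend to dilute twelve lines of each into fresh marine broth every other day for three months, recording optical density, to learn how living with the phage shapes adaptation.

Dilution alone could leave most lines without phage, because daughters do not always inherit such infections, even beneficial ones. At every transfer, add uninfected ancestor freshly grown from frozen stock, which probably sustains the phage through new infections. About 1% of transferred cells can work for M13. Your system may differ, so pilot several fractions, including zero, and take the lowest that retains phage. Supplement the controls equally. Every five passages and at the end, spot each line's filtrate on an ancestral lawn and check negatives by PCR. Fast growth can outlast infection.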